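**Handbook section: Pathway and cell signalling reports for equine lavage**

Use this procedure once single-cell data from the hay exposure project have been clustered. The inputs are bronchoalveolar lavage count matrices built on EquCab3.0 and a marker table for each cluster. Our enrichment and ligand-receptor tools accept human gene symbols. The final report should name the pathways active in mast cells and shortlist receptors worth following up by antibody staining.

1. **Confirm the mast cell cluster with MS4A2, FCER1A, LTC4S, HPGDS and GATA2.** These identify it even when TPSAB1 and TPSB2 are missing.

2. **If tryptase is absent, review the highest fold changes for unlikely names, beginning with RET.** Tryptase appears to carry this symbol in EquCab3.0, reportedly in NCBI release 103. Because RET is a valid human symbol, routine conversion passes it without warning.

3. **Align the candidate's reference protein with human tryptases.** This decides the matter, as other releases may be correct. Look for high homology, the catalytic histidine, aspartate and serine, and a length near 275 residues. Authentic RET has around 1,100.

4. **Plot the candidate beside MS4A2 and FCER1A.** Overlap strengthens an identification that remains indirect.

5. **Remap a verified row before running either tool.** Otherwise, protease counts can suggest RET signalling and prompt staining for the wrong protein. If one symbol is required, document your choice, because these checks cannot resolve TPSAB1 versus TPSB2.

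6. **Write "tryptase (annotated as RET)" in the report.** Readers can then trace the original counts.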